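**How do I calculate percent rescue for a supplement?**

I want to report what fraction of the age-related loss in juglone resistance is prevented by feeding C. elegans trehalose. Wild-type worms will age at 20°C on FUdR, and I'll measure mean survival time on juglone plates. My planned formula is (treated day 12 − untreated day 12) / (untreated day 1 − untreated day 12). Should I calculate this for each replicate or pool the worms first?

**Best answer**

Calculate it for each biological replicate, but fix the denominator first. Under these conditions, untreated day 1 adults survive acute juglone worse than day 12 adults. Your denominator would be negative, making a helpful supplement look harmful. The loss you want to prevent starts from a peak near day 3.

Use this formula instead:

Percent rescue = 100 × (treated day 12 − untreated day 12) / (untreated peak − untreated day 12).

The age pattern varies between labs, so locate your own peak. Time untreated cohorts to reach days 1, 3, 5, 8 and 12 together, with three or more biological replicates of 20 worms each, and count survivors hourly on fresh 240 µM juglone. Run those ages on 2 mM paraquat and at 37°C too, to see how far the ranking depends on the stressor. Any rescue figure for those assays needs its own peak.

Expect the juglone maximum around day 3. If it lands there, put untreated day 3 worms in every trehalose run and use them in the denominator.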